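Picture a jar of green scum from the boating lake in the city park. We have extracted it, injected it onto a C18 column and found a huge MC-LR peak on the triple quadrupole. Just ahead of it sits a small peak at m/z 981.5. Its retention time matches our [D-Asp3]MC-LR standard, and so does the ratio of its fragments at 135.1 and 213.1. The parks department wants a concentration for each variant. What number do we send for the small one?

We send nothing until we know where the methyl is missing. Abundant MC-LR can bring along isomers that have lost theirs from the Adda backbone. These can hide under our peak and make both of those fragments, so the number rises while every check passes. Reinject, quantifying on 981.5 → 539.3 and qualifying on 375.2, because those isomers give neither. Then watch their counterparts, 14 daltons away, at 553.3 and 361.2. If both peak beneath your analyte, it has company. Send the 539.3 result, provided that it is separated from [Dha7]MC-LR, which shares that ion.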